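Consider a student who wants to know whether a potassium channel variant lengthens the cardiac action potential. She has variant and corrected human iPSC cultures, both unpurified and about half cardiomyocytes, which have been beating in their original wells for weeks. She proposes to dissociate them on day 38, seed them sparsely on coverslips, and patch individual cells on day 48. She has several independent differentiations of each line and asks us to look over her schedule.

She will record from one isolated cell at a time, and that settles the scheduling question. Dissociation on day 38 would worry us if she needed a wave to cross a rebuilt sheet. Unpurified cardiomyocytes taken apart after about day 20 can form badly connected clumps, which is why people mapping conduction replate on days 12-18. Her measurement needs no connection between neighbours. She can keep her dates and follow ordinary patch-clamp practice, so let us walk through it.

First, she dissociates both lines gently on day 38, with the same enzyme and handling, and checks viability. She seeds them on coated coverslips, thinly enough that most cells have no contacts.

Second, she lets them recover until day 48 on the same feeding schedule. Action potentials change with time in culture, so the two lines should be matched in age.

Third, with the genotype concealed, she chooses single, healthy cardiomyocytes by criteria written down beforehand. Only about half her cells are myocytes, so she confirms that each one contracts and fires.

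Fourth, she records in current clamp, holding temperature and solutions constant. She applies the same limits for seal quality and stability to every cell.

Fifth, she paces at a fixed rate, such as 1 Hz, and waits for a steady waveform, because duration depends on rate. She averages consecutive beats and measures the time to 90% repolarisation. She also notes amplitude and diastolic potential, since a depolarised cell can have a different waveform for reasons unrelated to her question.

Finally, she compares the lines while accounting for which differentiation each cell came from. Many cells from one batch do not amount to many independent experiments. If the variant cells consistently repolarise later, she can report a longer action potential, and we have no reason to send her back to replate younger cultures.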